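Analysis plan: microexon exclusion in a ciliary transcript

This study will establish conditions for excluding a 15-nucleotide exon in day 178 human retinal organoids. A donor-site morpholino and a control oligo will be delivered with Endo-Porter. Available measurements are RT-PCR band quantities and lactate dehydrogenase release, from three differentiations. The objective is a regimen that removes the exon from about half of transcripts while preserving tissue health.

The primary endpoint will be 100 × skipped / (skipped + full-length) on day 28, comparing one 10 µM dose with four weekly doses against age-matched controls. Harvests on days 2, 7 and 14 will not trigger rejection, because exclusion can accumulate for weeks in mature tissue. We provisionally anticipate about one third after one dose and over half after repeated dosing. Support for these expectations is limited, and our time course will test them. Any shortfall will prompt longer culture or additional doses before a concentration increase, since toxicity is expected from approximately 25 µM.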